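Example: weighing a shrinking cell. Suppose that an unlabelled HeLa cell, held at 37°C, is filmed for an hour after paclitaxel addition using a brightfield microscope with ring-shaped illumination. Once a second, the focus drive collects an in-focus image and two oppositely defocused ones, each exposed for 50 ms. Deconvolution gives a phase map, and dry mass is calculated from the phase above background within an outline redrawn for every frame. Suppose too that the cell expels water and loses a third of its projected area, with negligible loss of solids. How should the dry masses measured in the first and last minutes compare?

Let's put rough numbers on the cell. We'll give it 300 pg of solids spread over 600 µm². With a refractive increment of about 0.19 µm³/pg, the mean excess optical path is 95 nm, or about 1.1 radians in green light. When the area falls to 400 µm², the same solids give about 1.6 radians. Phase rises by half while area falls by a third, so the integral is unchanged. The expelled water simply joins the background, and redrawing the outline keeps the solids inside our sum.

Could the reconstruction saturate as the phase rises? These values are beyond a strictly weak object, but a cell builds up its phase over several micrometres, and with small defocus the intensity difference remains approximately linear for such smooth profiles. Steep edges on a strongly rounded cell, or suppression of broad features by regularisation, could bias the total somewhat. To mistake the result for mass following area, though, we would have to miss nearly the entire 50% rise in phase. That is unlikely with this moderate change of shape.

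Next we can set the speeds side by side. Our equivalent radius shrinks from about 14 to 11 µm over an hour, averaging under a nanometre per second. Even if the shrinkage happened within one minute, the edge would move only about 40 nm per image triplet, well below the resolution. Moving organelles add local noise that largely cancels in the sum. Growth is also slow: a cell doubling daily adds roughly 3% in an hour, and paclitaxel gives us no reason to expect more.

We should therefore measure essentially the same dry mass in the first and last minutes, allowing a few percent for growth and reconstruction error. The final cell will be smaller in area, with mean phase and dry mass per unit area about 1.5 times their starting values.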